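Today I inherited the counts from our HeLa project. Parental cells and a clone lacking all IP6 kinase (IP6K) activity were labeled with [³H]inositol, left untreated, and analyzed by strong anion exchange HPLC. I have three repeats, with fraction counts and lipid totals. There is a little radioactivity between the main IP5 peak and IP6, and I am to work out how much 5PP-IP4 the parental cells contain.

Ordinarily I would call everything matching the standard 5PP-IP4, but that overestimates it, because something else appears to co-elute. The peak can still be mostly IP6K-dependent in resting cells, so I expect a steep fall in the clone, with a remnant to report as unidentified. I must integrate the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak separately, since its rise in knockouts would hide that fall. After normalizing to lipid counts, I will take 1 − (clone/parental) as the dependent share, assuming an unchanged contaminant. The pattern has limited support, so our own ratio decides.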